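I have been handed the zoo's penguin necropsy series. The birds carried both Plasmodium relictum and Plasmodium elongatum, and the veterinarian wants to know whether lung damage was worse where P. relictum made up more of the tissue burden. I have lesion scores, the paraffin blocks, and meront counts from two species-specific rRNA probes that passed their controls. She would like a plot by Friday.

First I need a genus-probe count for every lung, from a section cut between two fresh species-probe sections. Despite good controls, either species probe could miss meronts in some birds, so dividing by their sum could manufacture a trend with damage.

With densities R and E for the species and G for the genus, I'll compare R + E with G, judging noise from repeat genus sections. Where they agree, I'll plot R/(R + E). Where the sum falls short, I'll report 1 − (R + E)/G as unassigned and plot the interval from R/G to 1 − E/G. I'll trust only a trend that survives those intervals.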